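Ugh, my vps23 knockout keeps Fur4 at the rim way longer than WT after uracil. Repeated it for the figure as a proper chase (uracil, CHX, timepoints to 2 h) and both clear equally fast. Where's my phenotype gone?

My bet is that the CHX removed it. ESCRT mutants keep Fur4 at the rim by recycling it after internalization, and CHX can prevent that return while still driving endocytosis, so both strains clear equally fast. Less likely, your original rim signal depended on newly made Fur4, which CHX cuts off.

For the figure, chase by promoter shutoff: use GAL-driven Fur4, adding glucose about 30 to 60 minutes before uracil. To confirm the CHX effect in vps23, run both strains with uracil alone, CHX alone and both, sampling at 0, 15, 30, 60 and 120 minutes. Persistence with uracil alone supports recycling, while equal clearance there points to new synthesis. Keep the CHX panel, since it suggests that internalization is roughly normal.

Check where the signal ends up, too. The knockout should show puncta beside the vacuole, so if the lumen fills, recheck the strain.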